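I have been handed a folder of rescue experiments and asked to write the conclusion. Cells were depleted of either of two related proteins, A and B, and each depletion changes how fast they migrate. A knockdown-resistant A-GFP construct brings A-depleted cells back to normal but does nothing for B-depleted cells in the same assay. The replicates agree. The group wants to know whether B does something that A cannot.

What actually failed here? It was A-GFP, and my sentence would be about native A. The self-rescue looks reassuring, but a tag could weaken A enough to stop it covering for B while leaving plenty for its own job. Using the same assay doesn't remove that possibility.

So above all I need the cross-rescue repeated with untagged A. I'll make resistant, untagged A and B, with GFP produced separately from each vector. Each knockdown gets empty vector, A, B or the old fusion. I'll compare every rescue with both unrescued and control cells, and blot for expression so I don't blame the tag for a low dose.

If untagged A rescues, it can replace B at that level. If it fails while well expressed and able to rescue its own knockdown, and B works, I have evidence of a B-specific role in migration.

Evidence on how often tags mislead this way is thin, so the constructs may well agree. For now I'll write, "A-GFP rescued loss of A but not B; substitution by native A is untested."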